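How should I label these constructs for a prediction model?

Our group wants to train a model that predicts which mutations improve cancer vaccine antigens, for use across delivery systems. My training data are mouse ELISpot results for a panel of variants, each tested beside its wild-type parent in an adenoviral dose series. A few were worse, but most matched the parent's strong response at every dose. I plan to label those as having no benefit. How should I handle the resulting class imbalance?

Check the labels before balancing them, because your largest class may contain improved antigens. A powerful adenoviral vector can make a better variant look the same as its parent in mice. A dose series may preserve that tie, since the remaining transduced cells could each still be making more than enough antigen. A model trained on those labels could learn to reject useful mutations.

1. Relabel the ties as "tied in adenovirus in mice", and store platform and species with every measurement.
2. Set up a weaker assay. Begin with 1.5 µg of lipid nanoparticle mRNA, injected intramuscularly as prime and boost. Tune the dose with each parent until its response clears background while staying well short of the adenoviral response.
3. Retest tied variants beside their parents. Ten mice per group is a starting figure. Refine it using n ≈ 16(s/log10 F)², with s the standard deviation of log10 responses and F the smallest fold gain you care about. Increase it for multiple comparisons.
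4. Stimulate with wild-type antigen, and compute a variant-to-parent ratio and confidence interval for each platform.
5. For mutations expected to act on antigen-presenting cells, transduce human monocyte-derived dendritic cells with variant and parent vectors, paired within about six donors. Record surface antigen and viability at 48 hours, and autologous T cell expansion where practical.
6. Label a variant promising if it repeatedly wins a sensitive comparison, is no worse in the intended vector, and passes a folding check with conformation-specific antibodies. Use "no worthwhile benefit" only when the sensitive comparisons also exclude your chosen gain. Leave everything else unresolved, including ties you cannot afford to retest.

The evidence for this masking is slim and its mechanism is unconfirmed, so retesting a subset first is a sensible way to gauge the problem. Even corrected labels will not establish tumour protection, which needs its own experiments.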